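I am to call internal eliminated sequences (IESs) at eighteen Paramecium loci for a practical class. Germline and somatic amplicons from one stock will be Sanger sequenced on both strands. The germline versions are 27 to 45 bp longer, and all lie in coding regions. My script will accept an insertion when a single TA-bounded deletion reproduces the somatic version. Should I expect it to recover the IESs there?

I will be discarding whatever fails one template, which is how real but unusual cases get lost. The familiar example here is a pair of IESs divided by a base or two of retained DNA. They align as one insertion, fail the junction test, and have to be rescued as two deletions.

For that to happen, though, the insertion must contain two IESs. Each needs about 26 bp, counting one TA, and their lengths add up to the net insertion. A pair therefore needs about 52 bp. My longest is 45, so none has room for a second element.

I expect the script to recover the precisely excised IESs at these loci. I will run it as usual, considering equivalent gap placements, with no splitting step.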